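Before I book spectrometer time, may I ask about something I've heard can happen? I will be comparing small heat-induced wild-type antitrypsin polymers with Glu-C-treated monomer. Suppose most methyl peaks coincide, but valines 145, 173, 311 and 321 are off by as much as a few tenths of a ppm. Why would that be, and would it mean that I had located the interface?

That pattern does occur, and it comes from where your monomer was cleaved, so it would not locate an interface. Glu-C severs the loop between P5 and P4. Move the break to P1–P1′, using chymotrypsin, and the two clusters of differences around the base of sheet A essentially disappear, with the polymer sample unchanged.

The physical explanation is less secure. Glu-C leaves the inserted strand four residues shorter, and their absence most likely changes the surroundings of nearby methyls. However, the chain also ends in a new place, which could account for some of the effect. Crystal structures offer little guidance, as the residues concerned barely move.

The remedy is the same either way. Add two moles of bovine chymotrypsin for every three of antitrypsin and hold at 37 °C overnight. Inhibit the enzyme, then use anion exchange to discard uncut protein and covalent complex, accepting the lower recovery. Book your time for that monomer and the polymer, sharing a buffer, at 328 K.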